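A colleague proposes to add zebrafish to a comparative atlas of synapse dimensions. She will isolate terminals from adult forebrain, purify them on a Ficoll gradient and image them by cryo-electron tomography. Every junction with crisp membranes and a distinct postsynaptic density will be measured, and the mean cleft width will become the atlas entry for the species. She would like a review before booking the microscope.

Most people would start as she does, by averaging the junctions that look best preserved. Yet a convincing postsynaptic density does not guarantee native spacing. In one sucrose-based preparation of rat hippocampus, terminals with an open postsynaptic remnant have clefts some 30% wider than intact cultured synapses, while sealed terminals are close to those synapses. Density clusters are similarly wide in all three.

Whether gradient-purified fish terminals behave this way is something she must find out, and she should not rescale her values by the rat percentage. She should sort junctions by whether the postsynaptic membrane closes, then measure ten or so of each sort per preparation, preferably in three preparations with one buffer and one set of landmarks. Open clefts that are repeatedly several nanometers wider should not represent the species. Agreement would remove that concern, although both sorts could still have changed during isolation.

The booking should go ahead with time added for intact zebrafish synapses, and the atlas should use their width or a sealed-terminal width that matches it.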